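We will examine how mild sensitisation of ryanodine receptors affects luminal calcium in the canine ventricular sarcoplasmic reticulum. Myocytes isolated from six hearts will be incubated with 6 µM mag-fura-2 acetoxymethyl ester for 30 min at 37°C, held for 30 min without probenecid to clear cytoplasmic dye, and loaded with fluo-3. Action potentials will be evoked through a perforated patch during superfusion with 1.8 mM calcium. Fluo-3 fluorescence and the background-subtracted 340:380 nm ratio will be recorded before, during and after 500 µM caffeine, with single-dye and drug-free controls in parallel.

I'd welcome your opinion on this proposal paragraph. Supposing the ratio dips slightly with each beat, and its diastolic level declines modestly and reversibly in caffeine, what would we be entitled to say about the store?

The first consideration is the range of the indicator. Mag-fura-2 binds calcium with a dissociation constant of a few tens of micromolar in solution, whereas diastolic free calcium in the sarcoplasmic reticulum is roughly 0.5 to 1 mM. Taking 50 µM as a rough constant, halving luminal calcium from 1 mM would reduce occupancy only from 95% to 91%, although affinity may be weaker inside the cell. Such compression would make an unchanged ratio hard to interpret. It cannot create a fall or reverse its direction, however, and resolvable dips show that some working range remains.

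The second is the location of the dye. Thirty minutes without probenecid may leave some in the cytoplasm, and a perforated patch will not remove it. Yet cytoplasmic or mitochondrial dye would see calcium rise with each beat, pushing the ratio upwards. A dip coinciding with the fluo-3 transient therefore indicates that the luminal signal dominates the change, with residual dye mainly blunting it.

An optical artefact is also conceivable, but ratioing largely cancels movement, the single-dye controls test for fluo-3 crosstalk, and recovery on washout argues against bleaching or leakage. Direct effects of caffeine on the ratio should be small at 500 µM and could not explain dips recorded before its addition.

The result would support the conclusion that free luminal calcium falls with each release, and that mild ryanodine receptor sensitisation reversibly lowers its diastolic level. If the fluo-3 transient briefly grows and then returns towards baseline as the ratio declines, that would fit greater fractional release from a smaller store. The size of the depletion would remain unknown without calibration in the cell, since a modest change in ratio could represent a substantial loss of calcium.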